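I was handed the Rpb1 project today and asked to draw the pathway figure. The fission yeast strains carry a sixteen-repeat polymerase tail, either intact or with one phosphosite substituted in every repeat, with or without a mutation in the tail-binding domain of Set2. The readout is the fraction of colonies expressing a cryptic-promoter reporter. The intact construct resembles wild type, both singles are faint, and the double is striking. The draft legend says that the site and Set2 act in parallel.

A genetic interaction belongs to the background in which it was measured, and mine lacks nearly half the native repeats. My double is really a triple mutant. The healthy control tells me only that cells tolerate shortening when the sites and Set2 work. Even matching site-mutant phenotypes at both lengths wouldn't tell me how the double behaves.

So the figure waits. I'll order a native-length array substituted in every repeat and integrate it at rpb1. Then I'll score all eight combinations of length, site and Set2. The short, intact tail with mutant Set2 will show whether truncation alone drives the interaction.

If background is negligible, I'll compare each double with a + b − ab for independence and max(a, b) for epistasis, using single-mutant frequencies a and b from the same length. Faint singles mean I need replicates and uncertainty estimates.

Epistasis at native length would favor one pathway. Synergy at both lengths would make parallel action more plausible, though partial-function alleles could also explain it. I know of this reversal for only one protein pair, so I can't predict which I'll see.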